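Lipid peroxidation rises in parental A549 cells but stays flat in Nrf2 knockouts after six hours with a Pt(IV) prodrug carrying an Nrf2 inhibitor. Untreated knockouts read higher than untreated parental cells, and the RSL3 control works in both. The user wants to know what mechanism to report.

This pattern can arise from losing the target or from slower prodrug reduction, and both fit your baseline and control. Add free cisplatin, which requires no reduction. To separate the explanations, measure total platinum and, by LC-MS, intact prodrug and released ligand in each line at several times. Diminished release with equal uptake indicates impaired activation, whereas comparable values support Nrf2 dependence. Glutathione cannot decide this, as protein cysteines may drive release. Results vary across laboratories, so check your compound, and meanwhile report only that the knockout lacks the response.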